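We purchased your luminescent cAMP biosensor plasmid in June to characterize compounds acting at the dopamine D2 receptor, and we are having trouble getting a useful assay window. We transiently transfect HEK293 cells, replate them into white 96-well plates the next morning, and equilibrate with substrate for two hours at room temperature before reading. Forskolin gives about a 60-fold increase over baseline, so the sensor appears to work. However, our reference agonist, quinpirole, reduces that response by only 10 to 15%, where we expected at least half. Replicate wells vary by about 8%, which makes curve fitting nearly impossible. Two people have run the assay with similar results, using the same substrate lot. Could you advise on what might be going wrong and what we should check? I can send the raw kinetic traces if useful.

The most likely cause is too little D2 receptor in the cells carrying the sensor, followed by too much forskolin. Your 60-fold response shows that the sensor and substrate are working well.

HEK293 cells do not express useful levels of D2, so the receptor must be supplied. If you already cotransfect it, premix the plasmids before adding reagent and compare receptor to sensor ratios of 1:3, 1:1 and 3:1 at constant total DNA. Cells with only the sensor respond to forskolin but not quinpirole, which dilutes the inhibition.

Strong forskolin stimulation can saturate the sensor and mask Gi activity. Please titrate from 0.1 to 10 µM and choose a concentration at or below the half-maximal response, often around 1 µM. Omit IBMX if you use it. Add quinpirole 5 to 10 minutes before forskolin, then read for 30 minutes, expecting a useful window at about 15 to 20 minutes.

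You can test both causes on one plate by running the forskolin series at each plasmid ratio, with and without 1 µM freshly prepared quinpirole. Improvement at lower forskolin indicates overstimulation, while improvement with more receptor indicates limiting expression. Include sensor-only cells and wells pretreated with 1 µM haloperidol, neither of which should show inhibition. Fresh dopamine provides a check on the quinpirole itself.

To reduce scatter, divide each well's response by its own reading just before compound addition, which corrects for cell number and expression. Your 8% variation should be workable once inhibition reaches 50%.

If the window remains small, verify the receptor construct and its surface expression, and try another Gi-coupled receptor as a positive control. A stable D2 line transfected with only the sensor is the best fallback.

Please do send the traces, along with your forskolin concentration, plasmid amounts and order of addition. We would look particularly for an early, flat plateau, which suggests saturation.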